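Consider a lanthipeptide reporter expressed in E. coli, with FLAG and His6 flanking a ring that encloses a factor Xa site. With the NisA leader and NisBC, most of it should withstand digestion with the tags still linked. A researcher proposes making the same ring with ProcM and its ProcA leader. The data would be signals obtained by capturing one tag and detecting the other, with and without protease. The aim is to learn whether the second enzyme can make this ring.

Question 1. Is supplying the matching leader enough?

No. Although ProcM is promiscuous, it produces no resistant product from the FLAG-bearing reporter. The tags are part of the peptide presented to the enzyme, so they must be reconsidered along with the leader whenever the synthetase changes. Otherwise a usable ring can look like a failed design.

Question 2. What else should change, and what will that achieve?

HA should replace FLAG, and His6 should remain. This raises resistance from none to a detectable level, though it does not guarantee complete cyclization. HA's more neutral character is the probable reason, and the modification step that fails with FLAG is unknown.

Question 3. How should the researcher decide whether the ring has formed?

Express the HA reporter with and without ProcM, and verify that both give good undigested signals. For each, divide the digested signal by the mock-digested signal and multiply by 100. When resistance is clearly higher with ProcM, conclude that the enzyme makes the ring and continue with the HA construct.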